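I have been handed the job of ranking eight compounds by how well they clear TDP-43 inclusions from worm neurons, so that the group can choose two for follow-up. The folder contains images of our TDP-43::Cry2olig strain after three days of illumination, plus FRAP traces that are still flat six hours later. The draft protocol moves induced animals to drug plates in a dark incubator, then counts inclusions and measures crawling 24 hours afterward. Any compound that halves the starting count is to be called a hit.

I should measure how long the inclusions last without any drug, and choose the endpoint from that curve. The flat traces only tell me that little exchanges during a short recording. Inclusions like these can be immobile at six hours and dissolve unaided at around twelve. At 24 hours, even vehicle might pass our hit threshold, and I would be ranking noise.

That half-day figure is a qualitative one from a low-expression model, and other groups' findings are mixed. I need to see what our strain does.

First, I will put induced worms on vehicle plates and image at lights-off and 1, 6, 12, 16 and 24 hours later. Every time point gets fresh animals, since the blue imaging light could trigger new clusters. I will take age-matched unilluminated worms and a Cry2olig-only line through the same schedule.

Second, I will count inclusions along 20 micrometers of neurite from the soma. With N as the illuminated mean and D as the unilluminated mean, the fraction left is R(t) = [N(t) − D(t)] / [N(0) − D(0)]. Wherever it falls, I will look for mainly nuclear signal in intact neurons, so that I do not mistake cell loss for clearance.

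Third, I will put the drug endpoint at the latest time when vehicle R is still near one. Any pilot before then starts at lights-off and ends within six hours. I will rank compounds by how far they lower R relative to vehicle siblings imaged at the same hour. If the drugs need longer to act, I will compare whole curves and describe a hit as speeding up spontaneous recovery.

Finally, I will judge crawling separately, including the dark-kept fusion strain and illuminated Cry2olig-only worms, since both can have defects. Earlier damage may outlast the inclusions, so poor movement the next day would not show that a compound failed to clear them.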